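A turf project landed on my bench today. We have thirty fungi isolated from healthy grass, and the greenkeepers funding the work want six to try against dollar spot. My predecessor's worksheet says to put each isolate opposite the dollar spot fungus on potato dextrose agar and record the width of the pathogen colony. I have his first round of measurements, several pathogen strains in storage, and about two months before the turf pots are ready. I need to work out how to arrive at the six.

Above all, I must move the pathogen onto fresh agar after each pairing and see whether it grows again. A small colony may be perfectly alive, while a wide one may have been killed after it spread. Going by the worksheet alone, I could throw away most of the killers.

I'll set up every candidate against at least two pathogen strains, with three plates each, because an isolate that kills one strain may barely harm another. The controls will be the pathogen alone, the pathogen beside a non-antagonistic isolate and, since my candidates are filamentous, the pathogen against itself. An inactive neighbour might take a fifth or so off the diameter, and self-pairing can approach half. Those sizes rest on little evidence, so my own controls will set the baselines.

Before the controls touch the rim, I'll calculate inhibition as 100 × (C − T)/C, where C is the diameter alone and T the diameter in coculture. I'll also watch for paling, which hints at lysis and can take around ten days.

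Then I'll cut an equal plug of pathogen from the same position on every plate, including controls and feeble inhibitors, staying clear of the antagonist. When the control plugs have grown well on fresh agar, vitality is 100 × treated regrowth/control regrowth, leaving out the plug itself. Zero suggests death, and about 100 means the suppression was reversible. I'll check that replicates agree and flag plugs that yield the antagonist, which could still be suppressing a living pathogen.

My table will show both scores for each strain. First places go to isolates that abolish or sharply reduce regrowth of at least one strain and inhibit the others beyond baseline. Other killers and the best reversible inhibitors fill the rest, as there is no validated weighting.

All six need identity and safety checks, since an aggressive killer could itself cause plant disease. Both types go into the pots, ideally against a natural, mixed pathogen population. Plates can't tell me which protects grass better, and they will miss anything that works by inducing the plant's resistance.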